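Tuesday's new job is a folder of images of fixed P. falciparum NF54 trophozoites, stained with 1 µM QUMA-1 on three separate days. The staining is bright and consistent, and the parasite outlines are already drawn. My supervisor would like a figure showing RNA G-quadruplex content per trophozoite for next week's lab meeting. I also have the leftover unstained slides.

I should run nuclease controls before labelling any axis "RNA". The dye's RNA preference in human cells seems not to hold in these parasites, where much of the glow is nuclear and DNase-sensitive, so my outlines would overcount RNA. Nobody has a reliable figure for the excess.

I'll permeabilise the leftovers, give them an hour at 37°C in buffer, DNase (about 0.12 U/µl) or RNases A and T1, then stain, adding DAPI to check DNA loss. Only fluorescence that survives DNase and disappears with RNase gets plotted as candidate RNA quadruplexes.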